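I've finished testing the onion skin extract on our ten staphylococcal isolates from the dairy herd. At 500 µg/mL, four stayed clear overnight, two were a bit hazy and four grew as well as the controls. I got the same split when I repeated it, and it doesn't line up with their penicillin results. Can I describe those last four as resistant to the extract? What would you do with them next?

I wouldn't call them resistant, because that implies a breakpoint or a known normal MIC range, and your extract has neither. Write "no inhibition at 500 µg/mL after overnight incubation; MIC not determined", giving the hours. The split is repeatable, but it could be small: if all ten MICs lie near 500, one or two doubling dilutions would produce it. The mismatch with penicillin is unsurprising, since that resistance usually comes from a beta-lactamase, which shouldn't affect onion phenolics.

Next, I'd run broth microdilution MICs on all ten, so the inhibited isolates serve as comparators. Use twofold steps from 4,000 down to about 8 µg/mL, as solubility allows, in cation-adjusted Mueller-Hinton broth with 5 × 10⁵ CFU/mL, and read after 18 to 20 hours at 35 °C. Do this on three separate days with one extract batch, including S. aureus ATCC 29213 and a solvent control, with DMSO ideally at 1% or less.

Read every well before writing "MIC >" anything, because quercetin, a major onion skin flavonol, can inhibit S. aureus less well at high concentrations than at lower ones. This varies between labs and may not apply to your extract, so check for clear wells below cloudy ones and see whether they repeat.

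Include uninoculated extract blanks at every concentration, because onion skin extract is coloured and can precipitate. For the two hazy isolates, compare viable counts with the starting inoculum to see whether they really grew. If the wells remain unreadable, switch to agar dilution.

I'd also identify all ten to species, by MALDI-TOF if available. Dairy collections often mix S. aureus with other staphylococci, which alone could explain the split, and isolates from one herd may be repeats of the same strain. Freeze glycerol stocks now, before further subculturing.

If the MICs fall within a dilution or so of each other, report the range as ordinary variation. If those four are consistently at least fourfold higher than others of the same species, "less susceptible to the extract" is fair. They would then be worth strain typing and testing against a quercetin dilution series to see whether it gives the same pattern.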